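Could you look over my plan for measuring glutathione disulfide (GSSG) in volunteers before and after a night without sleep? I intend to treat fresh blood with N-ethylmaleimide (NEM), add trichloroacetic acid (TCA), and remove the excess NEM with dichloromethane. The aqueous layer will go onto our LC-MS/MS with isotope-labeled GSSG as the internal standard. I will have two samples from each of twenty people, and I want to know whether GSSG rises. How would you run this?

Keep your dichloromethane. The solvent becomes a concern when GSSG is read by enzymatic cycling with DTNB. With yeast glutathione reductase and extract forming about a third of the reaction, dichloromethane extraction costs roughly half the rate, which is why octanol is preferred there. Your measurement is a ratio of peak areas from a mass spectrometer. It has no reductase step to slow, whatever causes that slowing.

I would proceed as follows.

1. Have the NEM ready before each draw, and mix it with the blood immediately at your method's validated concentration. Reduced glutathione is so abundant that even slight oxidation during handling inflates GSSG.

2. Add the same amount of labeled GSSG to every tube once blocking is complete. Adding it now lets it track losses in the remaining steps.

3. Precipitate the protein with TCA, centrifuge, and transfer the clear supernatant. Always block before acidifying.

4. Extract with dichloromethane as usual and spin to separate the phases. Dichloromethane sinks, so collect the upper, aqueous layer without disturbing the interface.

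5. Prepare a blank and calibrators spanning the expected concentrations, with the same internal standard and processing. Include a pooled blood control and a portion of that pool spiked with known GSSG.

6. Run each person's two samples in the same batch, in random order. Inject a blank after the highest calibrator to check for carryover, and repeat the pooled control through the run to follow drift.

7. Divide each GSSG peak area by its internal standard area, read the concentration from the calibration curve, and correct for dilution. Confirm that the controls meet your normal acceptance limits.

8. Subtract each person's baseline from their value after the sleepless night, and report the mean change with its confidence interval.

Go ahead with the extraction you planned.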